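A slice of fixed liver 10 µm thick is readily digested by the DNA-cutting enzyme MboI. A slice several times thicker is digested poorly, although its DNA contains exactly the same cutting sites. The enzyme possibly struggles to diffuse through the crosslinked tissue.

In an intact tadpole, the supporting rod of the tail may show no stain for an RNA that it contains. Cut the tail open after fixation, when no new RNA can be made, and staining can appear. In each case, a weak response is easily blamed on the target when the route to it may be at fault.

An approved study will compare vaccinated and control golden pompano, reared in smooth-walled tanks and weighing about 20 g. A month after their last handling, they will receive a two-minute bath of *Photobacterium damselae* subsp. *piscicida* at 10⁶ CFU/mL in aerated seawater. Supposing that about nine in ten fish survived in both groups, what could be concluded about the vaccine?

The design applies an agent to an undisturbed surface and scores an effect deep within. If little crosses, sensitive and protected subjects look alike. The bacteria stand in for the enzyme or stain, and skin and mucus for the surrounding tissue, so an effective vaccine might be discarded without ever having been tested. Unlike a tissue slice, though, a fish may owe some of its protection to the barrier itself, and opening it can miss that part.

The result would be inconclusive. In yellowtail kingfish, short baths leave mortality low and irregular up to 10⁷ CFU/mL, probably because intact skin admits few bacteria, so further titration offers little. A 1–2 mm tail cut, made under anesthesia just before immersion, brings a dose response. To learn whether pompano behave similarly, obtain approval to compare cut and intact unvaccinated fish at 10⁴–10⁷ CFU/mL, with sterile-bath tankmates. Retest the vaccine under conditions giving 60–80% control mortality, mixing the marked groups if spread proves as rare as it is to uninjured kingfish.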